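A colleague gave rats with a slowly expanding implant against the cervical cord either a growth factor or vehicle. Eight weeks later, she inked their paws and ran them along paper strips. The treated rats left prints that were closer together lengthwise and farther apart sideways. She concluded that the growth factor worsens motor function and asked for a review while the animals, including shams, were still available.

That conclusion could be backwards. A treatment can preserve strength while increasing pain, and sore rats guard with short, wide steps. Run von Frey and tail flick tests alongside the footprints. Judge motor capacity against shams by swim speed, since water unloads the paws, and by rotarod. Keep all rotarod training for the endpoint, in case exercise acts as rehabilitation. If treated rats are more sensitive yet outperform vehicle rats on both tasks, guarding is the likely explanation. If they do worse on both, a motor deficit is supported.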